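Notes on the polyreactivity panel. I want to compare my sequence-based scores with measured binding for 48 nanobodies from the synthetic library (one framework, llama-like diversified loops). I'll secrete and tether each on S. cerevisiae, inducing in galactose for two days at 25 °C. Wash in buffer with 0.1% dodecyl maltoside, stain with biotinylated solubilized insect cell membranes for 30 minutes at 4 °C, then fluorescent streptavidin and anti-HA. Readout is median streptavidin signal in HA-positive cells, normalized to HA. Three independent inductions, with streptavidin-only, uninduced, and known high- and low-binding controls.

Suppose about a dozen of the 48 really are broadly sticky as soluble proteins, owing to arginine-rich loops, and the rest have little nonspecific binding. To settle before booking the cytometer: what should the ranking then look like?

I need the stickiness of the soluble proteins to survive display and staining. Arginine-rich loops should still face the solution on a tether, and solubilized membranes offer plenty of anionic and hydrophobic surfaces. A mild nonionic detergent won't screen those charges, while multivalent display and cold staining help retain weak interactions.

My main worry is secretion. Kex2 cuts after Lys-Arg and Arg-Arg pairs in the Golgi, and quality control can retain awkward proteins, so the stickiest clones might be clipped or poorly displayed. HA normalization handles reduced display, though it wouldn't correct for a damaged nanobody whose tag remains. But arginine-rich doesn't always mean dibasic, cleavage needs an accessible site, and these loops sit in a compact folded domain. Erasing the separation would require most copies of most sticky clones to be inactivated. An occasional underestimated clone seems much likelier.

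I also wonder whether the negatively charged mannan wall could occupy the cationic loops. It may compete somewhat, but at ordinary buffer salt those contacts should exchange readily, leaving loops available for the reagent. I would expect some compression of the range at most.

So I expect the sticky dozen to fill most of the top places, with a graded spread above roughly three dozen clones near the low-binding control. Order within that low group will mean little, and order among the sticky ones may differ somewhat from solution. I'd book the cytometer as planned, and check for dibasic sites and weak HA staining if a predicted sticky clone comes out low.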